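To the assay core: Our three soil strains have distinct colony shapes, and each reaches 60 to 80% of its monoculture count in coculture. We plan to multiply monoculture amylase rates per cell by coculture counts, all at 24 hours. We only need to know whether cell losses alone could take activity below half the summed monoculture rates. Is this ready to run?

Misassigned colonies would be the usual concern, but yours can be told apart by eye.

You are carrying an output per individual from one population size to another, which misleads when total output levels off. Secreted amylase can do this: a declining strain may remain on its plateau, so per-cell scaling predicts too little and the surplus looks like stimulation.

To change your answer, however, that error would have to move the estimate across your threshold. Every strain declines, and each keeps at least 60% of its cells, so scaling will give at least 60% of the summed rates. Saturation could only raise that towards 100%. Either way, cell losses alone leave you above half. Run the calculation as planned.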